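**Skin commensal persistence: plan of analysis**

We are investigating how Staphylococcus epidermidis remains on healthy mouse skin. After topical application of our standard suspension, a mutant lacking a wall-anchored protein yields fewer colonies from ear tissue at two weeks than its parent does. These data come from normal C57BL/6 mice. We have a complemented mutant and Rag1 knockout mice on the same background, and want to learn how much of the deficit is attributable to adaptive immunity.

The natural first experiment would apply the standard suspension to the knockouts and read equal counts as evidence of immune evasion. That could greatly exaggerate immunity's role. A dose that distinguishes strains in normal mice may allow an impaired strain to catch up in a more permissive host. We will therefore vary the dose in the knockouts before interpreting any match.

**Dose finding.** Knockouts will receive parent or mutant at full, one-tenth and one-hundredth strength. We will select a dose that separates the strains while giving dependable parental colonization well above the detection limit. If none does, we will state the range examined. Evidence for masking is narrow, and the proposed ceiling on burden is unproven, so doses will not be borrowed from other organisms.

**Confirmation.** Parent, mutant and complemented mutant will be compared at the selected dose in roughly ten previously unused mice each. Results from every dose will appear in the report, including those without a difference.

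**Immune contribution.** Both hosts will receive the same doses. We will calculate gap = mean log10 parent burden − mean log10 mutant burden. At each dose, the normal-host gap minus the knockout gap will estimate the adaptive contribution, tested as the strain-by-host interaction. Gaps obtained at different doses cannot supply this estimate. Where the mutant is undetectable, its gap will be labelled a lower bound.

**Timing.** Treated ears from normal mice will be sampled on day two, ahead of adaptive responses. Specific antibodies will be measured later. Failure to seroconvert will suggest failed establishment, provided that mice carrying the parent do seroconvert.

**Interpretation.** A confirmed deficit in knockouts will establish a role independent of adaptive immunity without excluding additional evasion. We will favour immune dependence only if the strains stay equivalent near the parent's colonization threshold and the deficit in normal mice develops with the adaptive response.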